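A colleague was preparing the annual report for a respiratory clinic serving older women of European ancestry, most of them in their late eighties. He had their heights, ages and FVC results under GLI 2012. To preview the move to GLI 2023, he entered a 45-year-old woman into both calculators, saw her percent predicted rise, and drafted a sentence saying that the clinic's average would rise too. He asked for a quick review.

GLI 2023 values come from a pooled refit whose ancestry weights stay fixed across ages. Europeans dominate its oldest data, which probably, though not provenly, props up the curve there. At average height, predicted FVC exceeds every 2012 group's from about 78 in women and 91 in men. His middle-aged example therefore points the wrong way, and this clinic's average should fall. He should obtain both predictions for each patient, scale her old percentage by old prediction / new prediction, and rewrite the sentence from the mean of those values.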